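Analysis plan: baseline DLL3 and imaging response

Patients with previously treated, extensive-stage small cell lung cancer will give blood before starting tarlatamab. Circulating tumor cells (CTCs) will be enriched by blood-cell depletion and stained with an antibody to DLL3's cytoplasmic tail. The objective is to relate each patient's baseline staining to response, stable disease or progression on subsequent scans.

The predictor will be DLL3-positive CTCs divided by total CTCs, with values under 25% classed as low. Imaging outcomes will be tabulated by class. High scores predict response or stability, and low scores are followed by progression about three times out of four.

The low class will not be equated with absence of target. Responses occur even with abundant unstained CTCs and functioning controls, and the stain reads the tail while tarlatamab binds the extracellular domain. Negative samples will be coded "DLL3 cytoplasmic epitope not detected".

Cells and RNA will be reserved at baseline. Every sample with plentiful negative CTCs will be split and stained with the tail antibody and a validated extracellular antibody, alongside positive and negative lines. Extracellular-only staining will prompt sequencing of the tail-encoding region and evaluation of an antibody matched to the drug's site, under a separately validated cutoff. Double-negative results will be taken to describe the sampled cells only.

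The tail score will remain the primary predictor, and low-scoring responders will stay in the analysis with any extracellular results shown beside them.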